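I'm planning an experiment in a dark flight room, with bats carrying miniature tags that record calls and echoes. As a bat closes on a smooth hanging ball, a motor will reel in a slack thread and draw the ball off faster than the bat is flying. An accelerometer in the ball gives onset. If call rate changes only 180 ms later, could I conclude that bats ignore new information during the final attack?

That interpretation assumes that information becomes available as soon as your sensor responds. Where a drive must take up slack first, the sensor can report activity while the scene remains effectively the same for the subject. The resulting pause is easily read as indifference.

Your thread may initially just spin the ball until its attachment faces the motor. In the equivalent porpoise setup, acceleration can start about 100 ms before echo range reverses, and the animal probably misses that early motion because the echo changes so little. For a light ball in air this is only a suspicion, and the lead could be quite different. If it exists, though, your 180 ms would overstate the delay, and a bat that responds promptly could appear committed to a fixed routine.

Settle it by building an echogram from the bat's own tag. Take zero at the apex of the V where the ball's range turns upward, and leave the accelerometer to quantify the pull. Measure how far its onset precedes the apex, and inspect that stretch for changes in echo strength or slope. If the turn is rounded, or responses appear by zero, also report latency from the first slope change.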